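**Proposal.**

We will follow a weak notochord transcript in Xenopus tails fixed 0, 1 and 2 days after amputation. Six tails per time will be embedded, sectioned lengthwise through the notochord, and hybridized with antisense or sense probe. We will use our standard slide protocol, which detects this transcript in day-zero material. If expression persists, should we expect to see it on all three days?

**Review.** Comparing fresh wounds with healed ones raises the question of access, since enclosed targets can go undetected. Coarsely ground kidney stones, for example, can give negative cultures, probably because microbes remain inside the fragments. In whole tadpole tails, healing seals the notochord, and conditions adequate for a new cut can miss transcripts a day later.

That error requires a covering between probe and tissue. These tails are sectioned before hybridization, so the notochord lies exposed on every slide, whatever the age of the wound.

Yes, expression that persists at a similar level should be visible throughout. Run the standard protocol on all the slides together, with the planned sense controls and the usual digestion, wash and development times.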